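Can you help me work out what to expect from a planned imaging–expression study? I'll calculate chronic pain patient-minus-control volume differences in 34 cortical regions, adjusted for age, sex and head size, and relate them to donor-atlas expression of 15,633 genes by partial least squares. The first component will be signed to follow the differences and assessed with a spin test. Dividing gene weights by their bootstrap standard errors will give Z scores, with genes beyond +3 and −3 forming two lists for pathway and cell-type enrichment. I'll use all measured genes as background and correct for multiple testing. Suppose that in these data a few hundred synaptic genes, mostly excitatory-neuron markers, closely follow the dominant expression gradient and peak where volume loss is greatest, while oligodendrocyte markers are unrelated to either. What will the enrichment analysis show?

Expect the negative list, with Z below −3, to be strongly enriched for synaptic pathways and excitatory-neuron markers. Terms such as synaptic signalling, postsynaptic organisation and glutamatergic transmission are likely. Oligodendrocyte markers should show no enrichment in either list, and nothing you describe predicts a particular enrichment in the positive list.

The direction follows from your subtraction. Patient-minus-control differences are most negative where volume loss is greatest. Because the component is signed to follow those differences, genes that peak in those regions receive negative weights. The first component tends to capture a dominant expression gradient that covaries with the imaging map, and genes that follow it closely should have large, stable weights across bootstrap samples, giving strongly negative Z scores. Oligodendrocyte markers, being unrelated to both patterns, should mostly have weights near zero.

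The cutoff of 3 is arbitrary, but it would matter mainly if the enrichment rested on genes sitting near that boundary. Here it rests on a few hundred closely aligned genes, which should mostly lie well beyond it. Relaxing the cutoff to 1.96 would add weaker genes and dilute the fold enrichment, while retaining that synaptic core. For a rough illustration, 300 genes make up about 2% of your background, so a list of 1,500 would contain about 29 by chance and a list of 3,000 about 58. Recovering most of the 300 would comfortably survive multiple-testing correction in either case. The looser cutoff would give oligodendrocyte markers no systematic advantage.

You can keep the planned threshold. The spin test separately determines whether the overall spatial correspondence exceeds chance, and if it does, you can report that regions with greater volume loss normally express more of these synaptic and excitatory-neuron genes.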